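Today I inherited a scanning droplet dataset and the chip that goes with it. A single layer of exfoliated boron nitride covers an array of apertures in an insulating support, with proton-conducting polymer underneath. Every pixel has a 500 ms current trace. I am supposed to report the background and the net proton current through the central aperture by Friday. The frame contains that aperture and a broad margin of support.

My first impulse is to average the whole margin. That assumes protons entering there have nowhere to go, which holds only where the sheet lies flat. A wrinkle leaves a tunnel underneath, and if it reaches an aperture, protons crossing the sheet could follow it to the polymer. Averaging those pixels in would raise my background and shrink my net current.

So I need atomic force microscopy first. Images from before coating won't do, since applying polymer creates wrinkles. I'll collect height and adhesion over the adjacent apertures too, because a ridge could connect outside my frame.

Then I'll average the last 100 ms of each trace and lay the currents over the topography. Only flat support, clear of ridges and rims, goes into the background. Active lines that follow ridges to apertures get reported separately as probable transport. Anything active without a connection gets examined for damage or leakage.

I may find no such lines. They have rarely been observed, and the water thought to carry the protons is an inference, so I won't assume any particular reach.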